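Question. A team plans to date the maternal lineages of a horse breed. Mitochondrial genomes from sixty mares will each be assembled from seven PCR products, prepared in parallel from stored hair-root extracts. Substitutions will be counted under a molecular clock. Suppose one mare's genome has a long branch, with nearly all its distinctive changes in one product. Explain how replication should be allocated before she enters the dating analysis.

Model answer. The analysis treats separately prepared segments as having a single history. Wherever segments can be exchanged between sources, a local anomaly shows at most that they disagree. Replicating the anomalous segment cannot authenticate its neighbours, however many replicates are run.

Horse mtDNA, like human mtDNA, is inherited essentially without recombination, so a mixed assembly should be suspected. If six products came from another mare, the seventh would repeat faithfully, and differences between two animals would be counted as mutations along one branch, tending to inflate its age. Human mosaic-scoring thresholds cannot be assumed to apply, so direct testing must decide.

Replication should cover both sides, because the unusual product may be the only one from this mare. Return to her original extract and re-amplify that whole product with its overlaps, plus at least one of the six containing lineage-distinguishing sites. Place each on the tree separately. Replace the unusual product if it changes to match a confirmed majority, and resequence everything if the majority changes. Retain the long branch only if both reproduce and fit one lineage.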